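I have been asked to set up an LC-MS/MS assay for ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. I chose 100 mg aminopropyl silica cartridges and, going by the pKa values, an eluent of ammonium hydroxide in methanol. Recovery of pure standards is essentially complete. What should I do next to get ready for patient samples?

Your recovery comes entirely from pure standards, so it says nothing about where meconium components elute. Methanolic ammonia releases them alongside your analytes. Switching to acetonitrile lets EtS leave while they and EtG remain bound.

Prepare fresh reagents. Condition with 1 mL methanol and 1 mL of 1% aqueous formic acid, then load the extract in 2:1 acetonitrile/methanol. Rinse with 1 mL methanol and dry for 3 minutes. Take off EtS using 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.

Only then wash out the interferences with 1 mL of 1% formic acid in methanol, which leaves EtG in place. Follow with 1 mL methanol, dry again, and take off EtG using 1 mL of 3% formic acid in methanol.

Blow down the eluates individually under nitrogen at 50 °C, because mixing them produces suppressing ammonium formate. Redissolve in 100 µL of 0.1% aqueous formic acid and use meconium-based calibrators.

Your brand may behave differently, so trace spiked meconium through every fraction and reduce the acid wash if EtG escapes.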